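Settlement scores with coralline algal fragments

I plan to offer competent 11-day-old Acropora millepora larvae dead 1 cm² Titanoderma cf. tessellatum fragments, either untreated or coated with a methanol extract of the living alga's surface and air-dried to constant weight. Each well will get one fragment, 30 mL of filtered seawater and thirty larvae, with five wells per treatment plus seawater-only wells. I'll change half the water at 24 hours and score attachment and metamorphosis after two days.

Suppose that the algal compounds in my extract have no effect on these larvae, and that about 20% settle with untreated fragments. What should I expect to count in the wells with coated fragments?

If the algal compounds do nothing, coated fragments should offer the same settlement cues as untreated ones, unless the coating process adds something. Methanol could affect larvae if enough reached the water, but it is very volatile, and drying a small fragment to constant weight removes essentially all of it. Even if a whole milligram remained in the pores, it would make only about 0.003% in 30 mL, halved again at the water change. That is far below the concentrations at which solvent effects would be expected, so methanol should not move the count.

Chance will produce some scatter. With thirty larvae and a 20% probability of settling, the binomial standard deviation is about two larvae per well, and differences between fragments may widen that somewhat. The seawater-only wells should show little or no settlement.

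Expect about six attached, metamorphosed larvae per coated well, with most wells holding roughly three to nine. That is about 30 of the 150 larvae, or 20%, the same as with untreated fragments.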